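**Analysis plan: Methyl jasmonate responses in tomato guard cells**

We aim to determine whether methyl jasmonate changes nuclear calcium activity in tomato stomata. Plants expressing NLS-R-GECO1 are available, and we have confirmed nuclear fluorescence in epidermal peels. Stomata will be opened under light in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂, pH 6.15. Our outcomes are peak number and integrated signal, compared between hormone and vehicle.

Guard cell nuclei can fluctuate in response to opening buffer alone. In Arabidopsis, 20 µM CaCl₂ suffices even in the presence of 50 mM KCl. Such irregular activity would add peaks and elevate our reference fluorescence, and it would be difficult to subtract later.

We will therefore analyze recordings made after transfer to otherwise identical buffer lacking CaCl₂. Imaging will begin promptly, at ten-second intervals, with five minutes of baseline and 45 minutes of treatment in that solution. A closing five-minute application of 100 mM CaCl₂ will verify sensor function.

Each trace will be expressed as y = (F − F₀)/F₀, with F₀ averaged over the 30 baseline frames. A peak will require a rise and fall of at least 0.5, subject to measured noise. Integrated signal will be Σ(y₁ + y₂)(t₂ − t₁)/2 over adjacent frames.

Because the evidence is confined to one species and sensor, we will first compare both buffers over the entire duration with a vehicle switch and confirm that cells remain responsive. Should jasmonate require external calcium, its comparator will be calcium restoration alone.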